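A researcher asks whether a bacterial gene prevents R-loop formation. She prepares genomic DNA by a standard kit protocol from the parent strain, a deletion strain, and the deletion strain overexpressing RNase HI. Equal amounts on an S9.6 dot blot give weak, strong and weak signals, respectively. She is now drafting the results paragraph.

**1. What can she claim so far?**

She can say that the deletion increases S9.6-reactive material. The antibody recognizes duplex RNA as well as hybrids, and a kit's RNase A does not reliably clear it. Because this RNA can accumulate in R-loop-prone cells and recede when RNase HI is overexpressed, either substance could explain all three spots.

**2. Which experiment would support a claim about hybrids?**

Each strain needs two matched tubes containing roughly 300 ng of DNA and 2 units of RNase III, which degrades duplex RNA. One tube also gets RNase H. She incubates them for three hours at 37°C, recovers the DNA by phenol/chloroform extraction and ethanol precipitation, and blots equal amounts side by side. That strain's hybrid value is the single-enzyme signal minus the double-enzyme signal. Rescue of this value is meaningful evidence.

**3. What if a spot stays dark after both enzymes?**

She should repeat with longer digestion or more enzyme and exclude whatever remains. Subtracting the parent's spot is no substitute, because strains carry different amounts of contaminant.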